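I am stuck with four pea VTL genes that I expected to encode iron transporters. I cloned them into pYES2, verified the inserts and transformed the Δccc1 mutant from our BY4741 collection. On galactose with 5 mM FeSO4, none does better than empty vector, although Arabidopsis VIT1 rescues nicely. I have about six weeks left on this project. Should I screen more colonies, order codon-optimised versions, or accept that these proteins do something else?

Move your existing plasmids into Δccc1 in the DY150 background before spending anything on other fixes. Plant VTLs that give partial rescue in this W303 derivative can give none in BY4741, so your constructs may be fine. Extra colonies would all inherit the same background, and redesigned genes would go into that same host. Your VIT1 spots show only that the assay detects VIT1, which leaves open whether it detects a weaker transporter.

Write today to a laboratory that holds the mutant, and ask for its wild-type parent too. Ask also for a VTL plasmid known to complement, as this is your most informative positive control. Failing that, knock out CCC1 in another W303 strain and verify the deletion, its iron sensitivity and its rescue by the controls.

When the strains arrive, put empty pYES2 into both. Introduce the four pea genes, VIT1 and the known VTL separately into the mutant. Match the culture densities, prepare fivefold serial dilutions, and spot them on uracil-free synthetic galactose agar, both plain and supplemented with 5 mM FeSO4.

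Read the controls first. Every strain should grow on the plain agar, and iron should hold back the empty-vector mutant while sparing the positive controls. Titrate the iron if that gap is narrow. Then judge each pea construct against the empty-vector mutant, since real rescue may be well below wild-type growth.

Better growth supports export of iron from the cytosol, although it does not establish the destination, metal specificity or location in pea. If a construct fails again, that is the time to reduce the iron and examine protein accumulation and localisation. Even persistent failure cannot rule out transport in the plant.

Support for this strain preference is limited, so I cannot promise rescue, and your retest will show whether it matters here. Meanwhile, describe all four as not complementing in BY4741, and call that inconclusive because the outcome can depend on background.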